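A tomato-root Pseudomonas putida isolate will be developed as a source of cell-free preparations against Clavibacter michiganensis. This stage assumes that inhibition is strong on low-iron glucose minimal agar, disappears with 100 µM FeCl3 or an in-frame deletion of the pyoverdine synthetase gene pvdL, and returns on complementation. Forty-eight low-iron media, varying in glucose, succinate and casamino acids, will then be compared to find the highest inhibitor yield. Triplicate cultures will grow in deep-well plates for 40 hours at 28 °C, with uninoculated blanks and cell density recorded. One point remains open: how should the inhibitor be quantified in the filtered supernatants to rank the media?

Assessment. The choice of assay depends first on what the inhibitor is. Would any of the stated results differ if it were something other than pyoverdine? A compound that needed PvdL for its synthesis, or pyoverdine as a signal, would disappear completely in the mutant and return on complementation. Added iron would suppress it too, by shutting down the same pathway. The results therefore show that inhibition requires pvdL and low iron, while leaving the compound unidentified.

Pyoverdine may still be responsible, since siderophores often inhibit by withholding iron. Yet activity has been described on only one medium, and two products made together there need not stay in proportion across forty-eight. Absorbance, fluorescence or a chelation assay could then promote a poor medium and discard the best, which testing only the winners would not recover.

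Every filtrate will accordingly be assayed against Clavibacter in a dilution series on a common low-iron agar, and the media ranked by inhibitory units per millilitre. Samples and blanks will first be brought to one pH, so that acid from glucose is not counted as inhibitor. Before the activity is attributed to pyoverdine, the purified compound must match it at the levels present in those filtrates.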